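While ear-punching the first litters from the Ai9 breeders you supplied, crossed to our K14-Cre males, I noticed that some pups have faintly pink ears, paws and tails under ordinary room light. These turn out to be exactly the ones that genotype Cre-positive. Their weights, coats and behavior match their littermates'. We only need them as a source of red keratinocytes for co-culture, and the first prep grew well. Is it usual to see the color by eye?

Yes, that's normal. Ai9 expresses tdTomato from the strong CAG promoter, and K14-Cre switches it on throughout the epidermis. The protein absorbs green light so strongly that it tints the skin pink in room light, especially where there is little hair. With healthy pups and a prep that grew well, there's nothing you need to change.

You can use the color to choose pups for preps without waiting for PCR. For doubtful ones, a green flashlight and a red viewing filter make the difference obvious beside a negative littermate. I'd still genotype future breeders, and keep bringing the Cre in through the male as you are, because K14-Cre can be active in oocytes and give offspring that are red throughout.

The label is permanent, so the keratinocytes will stay red through passaging and differentiation. Any melanocytes or fibroblasts carried over in the prep should be unlabeled, so check a keratinocyte-only well before assuming that every nonred cell in the co-culture is your partner cell type. That same well will show you whether the very bright tdTomato is spilling into your other channels.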